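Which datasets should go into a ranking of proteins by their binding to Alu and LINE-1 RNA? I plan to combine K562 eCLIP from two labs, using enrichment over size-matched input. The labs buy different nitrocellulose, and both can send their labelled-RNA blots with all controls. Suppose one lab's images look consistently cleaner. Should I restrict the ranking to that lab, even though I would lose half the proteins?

Keeping only the cleanest blots is the usual instinct, but it can discard good data over a difference in membrane product. Some nitrocellulose shows labelled RNA from K562 immunoprecipitates that received no UV, generally around a tenth of the crosslinked signal. Input-normalized enrichments, including those for repetitive elements, generally agree between higher- and lower-background membranes.

For each protein, get crosslinked and no-UV lanes from equal cell numbers on that lab's own membrane, and compare the excised region. Ask for that pair to be run if it is missing. Where the control exceeds about a fifth of the crosslinked signal, request libraries on a lower-background product as well. That fraction isn't a validated quality cutoff, so don't exclude on it. Check whether enrichments and significant peaks agree across products about as well as replicates do.

Rank by fold-enrichment, since significant peaks occasionally replicate less well even when enrichments correlate. Include datasets from both labs whenever the control is faint beside a clear crosslinked signal or the profiles agree across membranes.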